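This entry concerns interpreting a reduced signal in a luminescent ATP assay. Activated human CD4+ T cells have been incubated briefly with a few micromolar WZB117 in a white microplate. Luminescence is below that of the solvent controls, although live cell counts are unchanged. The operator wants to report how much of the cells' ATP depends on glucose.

ATP comes from both respiration and glycolysis, and luminescence cannot distinguish them. Here WZB117 may suppress the former from 1 µM while abolishing the latter only near 100 µM. Published findings vary, so verify this locally.

Run a 1 to 100 µM series, reading an oxygen sensor with glutamine but no glucose, then lactate production after glucose addition. Require a large lactate reduction with control-level oxygen use and survival. If no concentration achieves that, as is likely, attribute the signal to combined inhibition and compare glucose-starved with refed cells instead.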